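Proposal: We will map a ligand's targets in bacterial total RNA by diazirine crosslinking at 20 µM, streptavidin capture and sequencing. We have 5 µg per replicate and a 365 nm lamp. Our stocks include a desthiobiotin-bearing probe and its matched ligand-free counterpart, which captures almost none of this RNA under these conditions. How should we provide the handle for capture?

Review: The ready-made probe would have its handle present while contacts are being fixed. Any affinity that a handle has for the sample can then be mistaken for the ligand's. With desthiobiotin, the resulting background can swamp a true target in sequencing even when competition looks good, probably because the tag or linker clings to RNA.

That requires the ligand-free portion to capture appreciable RNA at the working dose. Your counterpart contains exactly that portion, and captures almost nothing from the same material at the same concentration. This is the condition under which pretagging is acceptable.

Use the stocked probe. Incubate it with refolded RNA for 30 minutes, irradiate for 15, precipitate, and proceed directly to denaturation and capture. Sequence triplicates against the counterpart as usual.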